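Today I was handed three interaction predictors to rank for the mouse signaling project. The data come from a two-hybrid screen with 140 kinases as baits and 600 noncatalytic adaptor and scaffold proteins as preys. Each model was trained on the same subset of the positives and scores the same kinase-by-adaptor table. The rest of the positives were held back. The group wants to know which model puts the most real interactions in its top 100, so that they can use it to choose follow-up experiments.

Is there anything that would make a single ranking misleading? It can mislead when the candidates include proteins paired with themselves. Homodimers are so much denser than other interactions that a model can collect them, pass a fresh assay and look excellent without finding partners. With such data I would count the self-pairs in each list and compare the models on and off the diagonal.

Here, though, the rows are kinases and the columns are noncatalytic proteins. No protein is on both axes, so training data, held-out positives and predictions all consist of pairs of different proteins. There is nothing to mask, and the ordinary comparison answers the question.

I'll remove the training pairs, rank the remaining cells for each model, and calculate precision as held-out positives in the top 100 divided by 100. I'll add the area under the precision-recall curve and my usual degree-product baseline, in case a model just picks well-connected proteins. The best performer can supply the follow-up pairs, which we'll run with positive and random references.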